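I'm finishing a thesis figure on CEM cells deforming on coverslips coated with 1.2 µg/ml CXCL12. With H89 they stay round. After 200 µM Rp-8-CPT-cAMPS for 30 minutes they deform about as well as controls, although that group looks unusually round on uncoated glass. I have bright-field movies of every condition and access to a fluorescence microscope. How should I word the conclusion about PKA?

Best answer: Leave it open until you have tried less chemokine. It is tempting to write that H89 hit another kinase, but your Rp compound may simply have been outcompeted. H89 competes with ATP, whereas Rp competes with cAMP. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration giving half-maximal activation. A dose sufficient to round resting cells can become inadequate when cAMP climbs.

1. Titrate the coating downward, including 0.4 and 0.3 µg/ml, with your pretreatment unchanged. This is the decisive experiment. Use a coating on which vehicle cells still deform clearly. Soluble CXCL12 needs its own titration.

2. At about five minutes, calculate roundness as 4 × area/(π × major axis²). Subtract each group's unstimulated value and test whether the drug reduces the change. Otherwise, baseline rounding could pass for inhibition.

3. Add soluble CXCL12 while imaging cAMP and PKA biosensors at ten-second intervals. Despite its Gi-coupled receptor, CXCL12 gives CEM cells a modest, brief cAMP rise. Expect signaling within tens of seconds and deformation after a minute or two. Calcium drives at least part of the rise, which you can test with BAPTA-AM (20 µM, 30 minutes). Don't substitute forskolin, since large, sustained cAMP increases round T cells.

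4. On your original coating, test cell-permeant Ht31 (20 µM, one hour) alongside its inactive control. It displaces type II PKA from anchoring proteins regardless of cAMP.

Write "PKA contributes" if activation precedes deformation, Rp works at the lower dose, and Ht31 agrees. Put both doses in the figure.

Support for this is largely pharmacological and from a single line, and H89 could still have additional effects. Check competition directly by seeing whether the PKA sensor escapes Rp under strong stimulation. If PKA stays off and cells deform anyway, investigate other H89 targets.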